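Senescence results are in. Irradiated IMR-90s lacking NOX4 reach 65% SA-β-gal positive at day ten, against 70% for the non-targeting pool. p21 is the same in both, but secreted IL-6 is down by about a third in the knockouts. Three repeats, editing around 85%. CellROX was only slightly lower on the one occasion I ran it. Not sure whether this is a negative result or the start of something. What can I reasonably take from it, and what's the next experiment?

You have a reasonably clear negative for senescence induction and a modest lead on the secretory phenotype. With p21 unchanged, 65% versus 70% suggests losing NOX4 alone is not enough to prevent senescence here. The IL-6 drop is worth one decisive experiment if it appeared in all three repeats, since secretion can be regulated separately from arrest. One CellROX run says little, particularly as NOX4 mainly produces hydrogen peroxide, which that dye reports poorly.

I'd repeat the irradiation with two independent guides in separate pools, the non-targeting control and unirradiated cells for each, ideally from three independent transductions or transfections at matched population doublings.

1. Normalise IL-6 to cell number, because fewer surviving cells is the likeliest dull explanation. Collect 24-hour conditioned medium in low serum at days 7, 10 and 14, then count nuclei in the same wells. The time course separates a reduction from a delay.
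2. Measure IL-6 and IL-8 by ELISA, and IL6, CXCL8, IL1A and MMP3 by qPCR in parallel wells. Several falling together would suggest a broader secretory effect. Freeze spare medium for a cytokine panel.
3. Confirm arrest with a 24-hour EdU pulse and lamin B1 loss, since SA-β-gal doesn't measure proliferation.
4. Check the frameshift fraction at harvest. Your 85% may include functional in-frame alleles, and many NOX4 antibodies are unreliable.
5. Measure peroxide with Amplex Red, including catalase controls, to see whether the knockout changes it. Compare absolute rates, since fold changes hide a raised baseline. If the knockouts run high, another oxidase such as NOX1 may be compensating, even at unchanged expression. This varies between cell types and may not apply to IMR-90s, so check by measuring the shared subunit p22phox and silencing the candidate with siRNA.

If both guides lower IL-6 per cell, rescue with guide-resistant NOX4 alongside a catalytically inactive version, then look at NF-κB and p38 activity. If only IL-6 protein falls, look at translation or secretion before claiming a wider programme. If the difference disappears after normalisation or follows only one guide, I'd write it up as a negative and move on.

If you still have cell counts or lysates from the first three repeats, normalise those first, as that could save you the experiment.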